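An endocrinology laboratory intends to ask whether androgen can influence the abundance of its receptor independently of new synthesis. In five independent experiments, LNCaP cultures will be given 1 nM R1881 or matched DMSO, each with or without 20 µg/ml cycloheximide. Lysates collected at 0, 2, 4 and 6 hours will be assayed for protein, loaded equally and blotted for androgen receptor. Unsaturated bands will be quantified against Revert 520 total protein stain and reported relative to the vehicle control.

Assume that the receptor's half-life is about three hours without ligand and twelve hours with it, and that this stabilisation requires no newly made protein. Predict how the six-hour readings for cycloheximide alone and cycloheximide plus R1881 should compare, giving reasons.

Start with the receptor present at time zero. Cycloheximide at 20 µg/ml stops nearly all replacement, so that pool can only decay. Six hours is two half-lives without ligand, leaving 25%, and half of one half-life with R1881, leaving about 71%. R1881 binds tightly and resists metabolism, so 1 nM should sustain the effect, which on your assumption needs no new protein.

The surviving receptor must then reach the gel. Ligand moves it into the nucleus and onto chromatin, so a mild lysis could leave some in the discarded pellet and understate the protection. To erase the difference, however, you would have to lose about two thirds of the receptor selectively from the R1881 samples. That is unlikely with an ordinary whole-cell extraction using SDS or sonicated RIPA buffer. Once denatured, bound and unbound receptor should transfer and be detected alike.

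Next, equal loading and the Revert stain express the result as receptor per unit of total protein, and cycloheximide lowers protein per cell by stopping growth while degradation continues. Most cellular protein mass turns over in days, though, so the loss in six hours is probably no more than roughly 10%. That would lift the readings to about 28% and 79%. Because both arms receive cycloheximide, the shift essentially cancels between them, and R1881 cannot add appreciable protein mass while translation is blocked. Dividing both by the same vehicle control also preserves their ratio.

You should therefore see cycloheximide alone at about 0.25 of the vehicle control and cycloheximide plus R1881 at about 0.7, taking the vehicle level as steady. The R1881 reading should be roughly 2.8 times higher, supporting the conclusion that androgen preserves existing receptor independently of new synthesis.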